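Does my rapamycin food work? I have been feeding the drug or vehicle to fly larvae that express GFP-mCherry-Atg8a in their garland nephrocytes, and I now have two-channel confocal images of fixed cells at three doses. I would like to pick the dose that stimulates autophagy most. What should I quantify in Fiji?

**Best answer:** Quantify whole-cell GFP, and read dimming as more autophagy. Garland cells seem to destroy this reporter too quickly to show large, countable autophagosomes, and their mCherry is erratic, so counting spots could reverse your ranking.

Outline cells, subtract background from mean GFP, average per larva, and divide by the vehicle group's mean. Values below one suggest induction.

Results differ between labs, so check that Tor RNAi dims your cells and Atg5 RNAi brightens them. Rapamycin can also reduce protein synthesis, so confirm that plain GFP under the same driver holds steady.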